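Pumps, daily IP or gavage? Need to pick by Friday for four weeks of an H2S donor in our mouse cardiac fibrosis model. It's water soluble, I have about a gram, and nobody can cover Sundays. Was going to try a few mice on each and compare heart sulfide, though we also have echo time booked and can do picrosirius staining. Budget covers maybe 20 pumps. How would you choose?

I'd choose pumps if the donor stays active in solution for four weeks at 37°C, since they cover Sundays and avoid daily handling. Many H2S donors don't, so I'd settle that first and skip the route comparison. Heart sulfide is too noisy and timing dependent to rank routes with a few mice.

1. Check the chemistry. NaHS and Na2S are poor pump candidates, and even GYY4137 hydrolyzes slowly. Incubate your donor at pump concentration and 37°C until Friday, then compare it with fresh solution by HPLC or NMR. A few days can rule pumps out, but keep the sample going to confirm four weeks.
2. Check the amounts. A typical four-week pump holds about 200 µL and delivers 6 µL daily, so 50 mg/kg/day in a 25 g mouse needs roughly 210 mg/mL. Ten treated mice would use about 450 mg, including filling losses.
3. Check the numbers. Twenty pumps gives ten treated and ten vehicle mice, with no spares or shams.

If any of these fails, give freshly made IP injections six days a week, with vehicle on the same schedule. Missing Sundays is reasonable for a chronic fibrosis study. Choose gavage only if oral delivery is part of your question and absorption is established.

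Use echo at baseline and four weeks, with blinded picrosirius quantification as your primary endpoint.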